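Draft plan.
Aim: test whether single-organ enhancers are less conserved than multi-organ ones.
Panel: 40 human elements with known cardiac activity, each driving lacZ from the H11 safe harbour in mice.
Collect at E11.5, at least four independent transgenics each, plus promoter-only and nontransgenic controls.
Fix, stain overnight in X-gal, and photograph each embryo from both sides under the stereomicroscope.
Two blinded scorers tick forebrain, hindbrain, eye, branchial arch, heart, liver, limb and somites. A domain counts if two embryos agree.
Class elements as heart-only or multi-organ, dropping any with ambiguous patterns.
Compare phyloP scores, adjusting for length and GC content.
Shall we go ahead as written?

Integration at H11 largely removes position effects, promoter-only embryos reveal vector background, and nontransgenics reveal endogenous staining. With blinding and agreement between independent embryos, a ticked domain should be believable. But the heart-only class depends on the absence of staining everywhere else, and none of those safeguards tests that.

What could two side views miss? A fixed E11.5 embryo is only partly translucent. The lung buds, foregut, stomach, pancreatic buds and urogenital ridges lie behind body wall, limbs, liver or the heart itself, and none is on the scoring list. Reagent penetration is usually adequate at this age, so these organs could be stained and still go unseen, particularly behind a dark blue heart.

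Is that a remote possibility for this panel? Cardiac progenitors develop beside the foregut, and regulators such as GATA4, GATA6 and TBX5 also act in gut or lung tissues. These are plausible second sites for a cardiac enhancer. Both scorers could agree on heart-only and both be wrong. Dropping ambiguous patterns would not help, because such an embryo would look perfectly clear-cut.

Would the error merely add noise? It could also create the predicted result. Second sites in the brain are easily seen, and developmental brain enhancers tend to be strongly conserved. Elements active in heart and brain would be classed as multi-organ while those active in heart and gut could be classed as heart-only. A phyloP difference might then reflect which organs were visible, and adjusting for length and GC content would leave that untouched. With forty elements, a handful of wrong assignments matters.

The remedy needs no new mice, since the stained embryos can be postfixed after photography. Go ahead with the transgenics, but change the classification step: serially section the embryos of every provisional heart-only element and score the internal organs, blinded and against sectioned controls. Where two embryos share staining outside the heart, move the element to multi-organ. Otherwise retain it as heart-only at E11.5, and only then compare conservation.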